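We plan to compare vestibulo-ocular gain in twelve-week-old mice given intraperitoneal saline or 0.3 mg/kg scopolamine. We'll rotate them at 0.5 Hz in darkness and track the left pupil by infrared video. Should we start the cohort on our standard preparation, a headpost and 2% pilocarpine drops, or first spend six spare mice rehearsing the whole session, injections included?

Rehearse, because your preparation and your treatment meet at one receptor. A drug used to make a measurement possible tends to fail when the experiment blocks its target, and it fails only in the treated group.

Pilocarpine keeps the pupil small enough to track by stimulating the sphincter's muscarinic receptors, which scopolamine occupies. Your controls would record well while treated pupils stayed too wide, costing you the very traces you want.

Pilocarpine alone is reportedly insufficient here, so also reduce the adrenergic pull of the dilator with brimonidine 0.2%/timolol 0.5% drops. Use the spare mice to settle dose and timing under scopolamine in darkness. An unvalidated starting point is 1–2 μL at injection, followed five minutes later by a similar volume of pilocarpine. Wick away the excess each time, and record about 15 minutes after the second drop. Keep the smallest dose that holds tracking, and give both preparations to every mouse, including saline controls, so that their effects aren't confused with scopolamine's.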